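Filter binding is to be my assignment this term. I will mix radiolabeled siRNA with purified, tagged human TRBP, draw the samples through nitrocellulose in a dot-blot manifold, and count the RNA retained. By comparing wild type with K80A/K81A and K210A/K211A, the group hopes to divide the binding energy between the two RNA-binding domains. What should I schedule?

I need column time, because a filter counts retained RNA without counting the proteins on it. In gel shifts, these weaker mutants give one slower band, and their complexes enlarge as protein increases. My dots would conceal that.

I'll start by checking our preparations, wild type included, on Superdex 200 with 300 nM siRNA, 150 mM NaCl, and protein at 330, 650 and 1,300 nM. If mutant complexes exceed wild type's size or keep growing, I'll give the group apparent Kd values with sizes and drop the division of energy.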